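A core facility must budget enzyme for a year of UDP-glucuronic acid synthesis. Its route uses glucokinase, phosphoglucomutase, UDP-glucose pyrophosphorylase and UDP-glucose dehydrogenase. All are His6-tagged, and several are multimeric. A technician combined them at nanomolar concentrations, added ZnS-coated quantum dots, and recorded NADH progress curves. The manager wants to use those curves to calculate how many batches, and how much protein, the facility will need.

Rates from particles cross-linked by tagged enzymes can depend on the order of assembly, probably because fast, tight binding fixes which enzymes are neighbors.

**1. Why might the existing curves give the wrong budget?**

They describe premixed enzymes. Loading in pathway order tends to give higher flux, and loading backward lower flux, so the facility could order more protein than it needs. Results across laboratories are mixed, and any saving must be measured locally.

**2. How should the facility obtain a better rate?**

Start with dots in buffer. Add the kinase, mutase, pyrophosphorylase and dehydrogenase in turn, with gentle mixing and a 10-minute wait after each. Separately, alternate quarter portions of dots with the four enzymes, dots first and 10 minutes between additions, which can improve flux again.

Include premixed and particle-free controls at identical enzyme concentrations. After a common final incubation, add substrates and cofactors and assay unshaken triplicates. Take the fastest version, titrate its dots at fixed enzyme levels, and set enzyme ratios by simulation using constants measured on particles.

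**3. How does that become a defensible budget?**

First confirm channeling. Extrapolate the linear phase to the time axis and compare that lag with the unchanneled value, τ = Σ Km,j/(Vj − v0). Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate, and every Vj must exceed the kinase rate, v0. Look for a shorter lag, protection against a free competing enzyme, and lower flux from separately loaded dots pooled at the last moment.

If a weakly driven step stalls with its substrate far below Km, budget for purifying that intermediate and feeding it concentrated to a second set of clusters.

Finally, divide annual demand by measured yield per batch and multiply by protein per batch. Measure that yield under production conditions, because the advantage fades with shaking, longer runs and higher enzyme concentrations.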